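**Study guide: what else raises the score?**

When two things can push a score upward, cases with plenty of one will seem to have plenty of the other.

*Picture memory.* Calling a lookalike picture "new" is often scored as noticing that it has changed. People also say "new" when they fail to recall the original, so a poorly retrieved category can appear especially well discriminated.

*Gene silencing.* Light remaining from a fluorescent reporter is taken to show that a silencing hairpin is weak. Yet targets far from the fluorescent gene also tend to leave more light, perhaps through RNA folding or continued translation. Position gets mistaken for poor performance.

**Apply it**

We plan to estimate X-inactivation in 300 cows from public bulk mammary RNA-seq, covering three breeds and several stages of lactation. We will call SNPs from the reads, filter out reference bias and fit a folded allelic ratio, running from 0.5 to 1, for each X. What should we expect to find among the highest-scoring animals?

Here too, a high value can arise by more than one route, although the mechanisms are unrelated.

| Score | Read as | Also raised by |
|---|---|---|
| "New" answers | Noticing change | Failed retrieval |
| Remaining light | Weak silencing | Target distance |
| X allelic ratio | Skewed inactivation | Sample-wide imbalance |

Expect the top scorers to include truly skewed cows, and possibly a few whose libraries are uneven on other chromosomes as well. Such libraries occur in public cattle data and survive reference-bias filtering. Pooling, contamination and chimerism are candidate explanations. Left in, they make cows seem more variable than they are.

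**What to do**

A precise, chromosome-wide X ratio cannot distinguish these groups. Choose the two autosomes most similar to the X in size, and process them for every cow with unchanged calling, filters and fitting. Check that typical values are 0.50–0.60. Remove a sample when either reaches 0.60, even if the other looks normal, before translating any X ratio into a proportion of cells.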